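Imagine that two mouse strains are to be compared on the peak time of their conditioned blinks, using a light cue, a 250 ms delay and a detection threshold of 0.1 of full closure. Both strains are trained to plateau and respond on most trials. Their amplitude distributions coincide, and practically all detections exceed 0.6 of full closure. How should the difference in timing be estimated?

Each detection supplies one peak time, so a mouse's mean is a weighted average over its small and large movements. If a fraction p are small, with mean peak time S, and the rest have mean B, then

observed mean = B + p(S − B).

The second term can matter when one group learns poorly and produces many movements near threshold. Some of these are thought, on informal evidence alone, to be random, and they might pass for faulty timing. That situation calls for fitting latency with and without amplitude and counting detections in stimulus-free recording.

Here, practically every detection exceeds 0.6, so p is essentially zero in both strains and the observed mean reduces to B. An amplitude covariate would also have nothing to correct. It shifts the group difference by the latency-amplitude slope times the difference in mean amplitude, and these amplitudes match.

Average the peak times within each mouse, compare the strains with mice as the independent units, and report that unadjusted difference with its confidence interval.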